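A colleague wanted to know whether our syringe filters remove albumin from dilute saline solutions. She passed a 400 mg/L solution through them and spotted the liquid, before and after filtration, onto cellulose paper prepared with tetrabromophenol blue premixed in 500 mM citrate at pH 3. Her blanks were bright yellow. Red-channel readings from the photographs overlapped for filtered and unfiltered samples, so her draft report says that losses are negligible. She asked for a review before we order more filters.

The overlap cannot yet support that conclusion, because a shallow calibration would hide a real loss. The familiar pH 3 recipe protects the yellow blank, yet this dye on paper can respond two to three times more strongly at pH 4. Such concentrated citrate may suppress the signal further.

She should dry 100–250 mM citrate at pH 4 and 5–10 mM dye in separate applications. As this guidance is only approximate, she should calibrate pH 3, 4 and 5 on the same occasion, in triplicate, reading red intensity after 15 minutes. Selection should follow slope, linear range and detection limit, taken as 3.3 intercept standard deviations over the slope magnitude, even if the blank looks less attractive.

Weaker buffer is worth testing next, with another pH check if the strength changes greatly. Saline needs little buffering, but spiked filtrate should confirm accuracy.

She can then remeasure and report percentage loss as 100 × (1 − filtered concentration/unfiltered concentration), with a confidence interval. The filters pass only if that interval excludes a loss we would care about.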